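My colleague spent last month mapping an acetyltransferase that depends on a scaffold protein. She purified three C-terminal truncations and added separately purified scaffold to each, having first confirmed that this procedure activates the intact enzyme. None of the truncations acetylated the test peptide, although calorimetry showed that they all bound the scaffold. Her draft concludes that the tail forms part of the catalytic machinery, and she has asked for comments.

Co-express each of the three truncations with the scaffold before drawing that conclusion. Validating the procedure on intact enzyme leaves a gap, because the tail may be exactly what lets an enzyme recover from being made alone. A tailless version may aggregate unless the scaffold shields it immediately, and a binding signal does not show that it is fit to work.

She should prepare intact enzyme the same way, isolate all complexes by an N-terminal enzyme tag, and keep only unaggregated gel filtration fractions. After measuring both proteins on a calibrated gel, she should compare co-expressed and mixed samples at equal enzyme and saturating scaffold, normalizing each to its own intact reference. Scaffold alone and a co-expressed inactive mutant will expose background acetylation.

Rescue would overturn the draft's claim and point toward a role in assembly. Continued inactivity in a soluble complex would support a requirement, while loss of the scaffold during purification would suggest faulty binding or folding. Precedent is too slim to predict which she will see.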